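Orange carotenoid can cling to a photosystem through several rounds of purification. A spectrometer records it together with the pigments inside the complex, so unequal carryover looks like the effect of a mutation. Generally, a method that cannot distinguish an object from its immediate surroundings attributes their properties to the object.

**Exercise**

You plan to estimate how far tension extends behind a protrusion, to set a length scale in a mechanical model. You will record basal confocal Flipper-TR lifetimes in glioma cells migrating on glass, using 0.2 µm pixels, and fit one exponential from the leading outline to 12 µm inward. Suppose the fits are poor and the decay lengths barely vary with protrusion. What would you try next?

**Solution**

The object is the adhered membrane, and the counterpart of the clinging pigment is the free upper membrane, captured in the same section at the outline. On glass, its lifetime is known to be about 0.25 ns longer. Raised values at the start of the profile will pull an exponential towards a short decay, suggesting that tension is more local than it is.

The profile has two components. A high-lifetime rim, probably due to membrane mixing, fades within 1–2 µm and occurs even at retracting or arrested edges. The protrusion-driven component falls almost linearly over 10 µm or more.

Pigment can be removed by repurifying, but the rim has to be cut from the fit. Measure its width at the retracting rear, allowing 2–3 µm initially, and omit that much from the front. Fit a straight line from there to 10–12 µm, and check that the rear is flat over this interval. Give the model that slope, and estimate its reach from where the long decline levels off, extending the profile if necessary.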